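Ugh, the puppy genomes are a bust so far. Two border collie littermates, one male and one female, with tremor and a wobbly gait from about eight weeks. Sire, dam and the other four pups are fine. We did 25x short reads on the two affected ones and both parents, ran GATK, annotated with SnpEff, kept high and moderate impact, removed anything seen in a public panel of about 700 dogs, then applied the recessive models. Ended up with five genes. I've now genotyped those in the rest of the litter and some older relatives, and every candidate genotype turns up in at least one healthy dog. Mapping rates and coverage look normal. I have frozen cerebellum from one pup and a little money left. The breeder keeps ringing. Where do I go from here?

My best bet is a variant your pipeline couldn't see or discarded: a structural variant or repeat expansion, then a noncoding splice change, or an allele with carriers in that panel.

Map first, since it's free. Find homozygous runs over about 1 Mb shared by both pups but neither parent. Within them, drop the impact filter, allow panel heterozygotes, run Manta or Delly, and inspect IGV for coverage gaps and clipped reads. Check known ataxia genes in OMIA unfiltered too. If nothing emerges, revisit compound heterozygotes, starting from all pairs the pups share. If a variant is called in neither parent, check their reads before rejecting it, since callers can miss a carrier beside a repeat.

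Narrow the intervals by genotyping markers in the healthy littermates. Save the cerebellum for RT-PCR of a candidate, or RNA-seq with controls if none appears.

Tell the breeder it still looks recessive, so avoid repeating the mating and hold off breeding the littermates.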